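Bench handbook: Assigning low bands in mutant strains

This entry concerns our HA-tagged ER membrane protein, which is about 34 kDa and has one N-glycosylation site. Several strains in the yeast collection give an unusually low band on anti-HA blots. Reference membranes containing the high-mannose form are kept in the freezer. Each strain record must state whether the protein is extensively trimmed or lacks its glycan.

1. Fully digest separate portions of denatured reference with Endo H and PNGase F, because the former leaves one GlcNAc and the latter leaves nothing.
2. Blot them in adjoining lanes despite the mere 0.2 kDa difference, since that sugar can raise the band detectably.
3. Put the mutant next to PNGase F, loading lightly because thick bands hide small offsets.
4. Confirm the gap on another blot, as support for this resolution is sparse.
5. Assign the mutant against both references only if they separate. Otherwise, record "unresolved", because one sugar would look like none.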